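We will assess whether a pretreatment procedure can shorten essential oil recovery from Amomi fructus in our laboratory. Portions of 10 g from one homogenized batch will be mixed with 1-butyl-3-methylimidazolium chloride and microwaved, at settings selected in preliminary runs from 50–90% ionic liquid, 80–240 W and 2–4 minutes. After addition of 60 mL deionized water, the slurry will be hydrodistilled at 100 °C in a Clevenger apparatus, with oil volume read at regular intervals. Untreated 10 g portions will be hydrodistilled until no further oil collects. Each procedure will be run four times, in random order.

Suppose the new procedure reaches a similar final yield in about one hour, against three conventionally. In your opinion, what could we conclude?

You could conclude that the combined ionic liquid and microwave pretreatment recovers a similar amount of oil from this batch in about one third of the time, saving roughly two hours per run.

The comparison supports this well. Portions from one homogenized batch remove most differences in starting material, and random order guards against drift in the apparatus or operator. Distilling the untreated portions until no more oil collects gives a fair benchmark for yield, while regular volume readings show when each procedure reaches its plateau. Provided the four runs of each agree reasonably, a threefold difference is far larger than ordinary timing variation. Counting the 2–4 minutes of microwaving barely alters it.

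Microwave heating may itself rupture oil cells and account for some, or even much, of the gain. That would matter if you were claiming that the ionic liquid was responsible. Your question, however, is whether the pretreatment as a whole shortens recovery, and microwaving is part of that pretreatment. However the effect divides between the two components, the time saved is the same, so a microwave-only group is not needed to answer it.

Report the selected settings, the mean and spread of the final yields and times to plateau, and both recovery curves. Describe the result as faster recovery at a comparable yield using microwave-assisted ionic liquid pretreatment followed by hydrodistillation.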